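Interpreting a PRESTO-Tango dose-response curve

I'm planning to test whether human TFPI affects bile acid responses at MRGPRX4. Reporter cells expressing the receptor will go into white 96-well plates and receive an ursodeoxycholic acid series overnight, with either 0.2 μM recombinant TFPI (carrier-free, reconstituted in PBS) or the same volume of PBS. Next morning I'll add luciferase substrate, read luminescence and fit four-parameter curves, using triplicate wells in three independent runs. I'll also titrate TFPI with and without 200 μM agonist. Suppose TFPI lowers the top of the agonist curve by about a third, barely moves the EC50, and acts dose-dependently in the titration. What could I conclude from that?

My first thought is whether something in the protein preparation could lower the signal. At 0.2 μM, TFPI is roughly 7 μg/mL, it has no carrier, and the PBS volume is matched. That is too little protein to soak up a meaningful share of 200 μM bile acid, and sequestration would mainly shift the curve rightward anyway. Residual salts or endotoxin would have to cut output by a third after dilution into medium, which seems unlikely in these HEK-derived cells, given their poor endotoxin responsiveness.

I also wonder about the reporter itself, since Tango relies on a protease and TFPI is a protease inhibitor. But TFPI acts on extracellular serine proteases, while TEV is a cysteine protease working inside the cell, so I would dismiss that. General suppression of viability or luciferase expression could lower the top without moving the EC50, but it should also lower basal luminescence proportionally. The titration without agonist checks this, provided its signal is comfortably above background.

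If that arm stays essentially flat, I would conclude that TFPI dose-dependently dampens ursodeoxycholic acid responses in the MRGPRX4 arrestin reporter, reducing efficacy with little change in potency. The pattern fits noncompetitive inhibition better than simple competition for the bile acid site. It would not establish direct allosteric binding, receptor selectivity or an effect on G protein signalling, so I would next try an unrelated Tango receptor and a calcium or IP1 assay.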